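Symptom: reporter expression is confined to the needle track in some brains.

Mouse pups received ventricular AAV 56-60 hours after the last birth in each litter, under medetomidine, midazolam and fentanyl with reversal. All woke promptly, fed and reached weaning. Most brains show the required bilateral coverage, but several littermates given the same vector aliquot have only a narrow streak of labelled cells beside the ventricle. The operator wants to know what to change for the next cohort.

Tolerance of this anaesthetic depends on the pup's age in hours. When it is given before about 48 hours, mice can wake after the antagonists and still die 12-24 hours later, which makes rescheduling the first priority. These animals were treated at 56-60 hours and lived to weaning. That problem is absent, so keep the anaesthetic and timing and troubleshoot the injection in the ordinary way.

A streak beside the ventricle, with good coverage in littermates from the same aliquot, points to a missed target.

1. Trace the needle track through serial sections to see whether the entry point, angle or depth was wrong.
2. Recheck the landmarks, steady the head, and mark the needle or fit a depth stop.
3. Practise with dye in age-matched cadavers until the ventricles fill reliably.
4. Confirm that the needle flows freely, infuse slowly, and pause before withdrawing.

Continue the usual warming and postoperative checks, and verify the next cohort by histology. Consider a different titre or capsid only if correctly placed injections also give inadequate coverage.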